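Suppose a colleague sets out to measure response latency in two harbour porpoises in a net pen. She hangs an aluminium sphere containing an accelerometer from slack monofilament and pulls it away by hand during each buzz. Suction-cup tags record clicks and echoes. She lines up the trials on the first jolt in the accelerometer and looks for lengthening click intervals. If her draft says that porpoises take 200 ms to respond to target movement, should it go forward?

A sphere on a thin, slack line can register motion about 100 ms before its echo range reverses. Her 200 ms could thus become about 100 ms with a different zero. She cannot simply subtract that amount, since the evidence for it is sparse and her rig may differ. Nor is the reversal automatically correct. The early signal may be unnoticed tightening and rotation, but it may also be movement that the porpoises detect.

She should synchronise the sphere with the tags and build echograms from click-aligned envelopes. On each V-shaped trace she should mark the jolt, the first break from trend in echo range or level, and the apex, then compare these over 10–20 pulls. A large lead calls for a few slack-only trials. If these provoke more responses than no-pull trials, she should remove the cue or give a range. Otherwise her headline figure should run from the apex, unless the echo changes well before it, in which case it should run from that change.

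The draft should wait until it reports latency from all three landmarks.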